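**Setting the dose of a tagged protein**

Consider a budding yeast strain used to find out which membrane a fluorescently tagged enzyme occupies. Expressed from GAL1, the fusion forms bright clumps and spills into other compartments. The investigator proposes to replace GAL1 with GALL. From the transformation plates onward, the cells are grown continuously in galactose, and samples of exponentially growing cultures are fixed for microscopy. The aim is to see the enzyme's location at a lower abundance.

Changing to the weaker promoter is the appropriate remedy in this case. Promoter strength becomes a misleading guide when an experiment requires silence before induction. In raffinose, for instance, GALL is leakier than GAL1, probably because its truncation separates a pair of Gal4 sites that Gal80 needs for complete repression. These cells live in galactose throughout, so they have no uninduced period to protect. Only the induced level matters, and that of GALL is lower by a factor of some tens.

The investigator should integrate one copy of the GALL fusion and confirm by immunoblotting that the protein is intact and less abundant. Cultures are then imaged beside an untagged strain grown in the same medium, which shows how much of a faint signal is autofluorescence. A compartment marker in a second color identifies the membrane.

Because GALL output fluctuates, cells will differ in brightness, and many should be examined. If dim and moderately bright cells show the same pattern without clumps, the location is unlikely to be an artifact of overproduction.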